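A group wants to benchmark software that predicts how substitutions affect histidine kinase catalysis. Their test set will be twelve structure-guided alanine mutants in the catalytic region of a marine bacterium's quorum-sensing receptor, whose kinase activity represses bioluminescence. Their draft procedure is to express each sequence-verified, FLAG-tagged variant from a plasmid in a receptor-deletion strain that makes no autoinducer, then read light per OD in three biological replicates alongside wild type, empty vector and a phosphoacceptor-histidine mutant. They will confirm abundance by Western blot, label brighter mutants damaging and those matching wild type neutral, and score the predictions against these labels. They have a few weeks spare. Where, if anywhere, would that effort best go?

The software predicts catalysis, while the labels come from light emitted at the far end of a phosphorelay and a regulatory cascade. Those agree only if light changes whenever kinase activity does. With no autoinducer, the receptor is held in its kinase state, and plasmid expression may supply far more activity than repression requires. A mutant retaining a small fraction of normal activity could then be just as dark as wild type. It would be labelled neutral, and a program that correctly called it damaging would be penalized.

The planned controls cannot exclude this. Empty vector and the phosphoacceptor mutant show what complete loss looks like, and wild type shows full activity, but nothing establishes where between them the light starts to rise. More replicates would only measure the same floor more precisely. Partial defects are quite plausible for alanine substitutions around an active site, so this could affect several of the twelve labels. Receptors of this kind often also act as phosphatases, which means that even a bright mutant reports a changed balance of activities without specifying the catalytic defect.

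Several other concerns are already handled. Sequencing excludes unintended substitutions, the Western blot identifies variants that are bright because they are scarce, and the deletion removes competition from the native receptor. The absence of autoinducer also makes altered ligand sensitivity an unlikely explanation. Lowering expression or adding autoinducer could expose hidden defects, but the result would still pass through the same nonlinear circuit.

The spare weeks should go to measuring kinase activity directly. They should compare initial autophosphorylation rates for all twelve variants, wild type and the histidine mutant, using membrane preparations or purified protein normalized to receptor amount, and starting with the variants that look neutral. If the rates agree with the light, the labels stand. If dark variants prove substantially slower, they should be relabelled as damaging, and the predictions should be scored against the measured rates.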